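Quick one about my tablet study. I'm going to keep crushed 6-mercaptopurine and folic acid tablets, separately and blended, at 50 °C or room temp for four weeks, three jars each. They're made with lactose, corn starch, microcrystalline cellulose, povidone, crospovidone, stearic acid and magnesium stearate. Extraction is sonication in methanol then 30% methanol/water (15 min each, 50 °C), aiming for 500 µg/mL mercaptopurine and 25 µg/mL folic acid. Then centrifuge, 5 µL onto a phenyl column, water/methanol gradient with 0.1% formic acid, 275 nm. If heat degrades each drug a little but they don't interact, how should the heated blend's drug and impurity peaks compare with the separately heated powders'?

I start with what this kind of extraction was made for: small, reasonably soluble drugs in fresh tablets. It relies on each drug dissolving fully, surviving the extraction, and coming out equally well whatever powder surrounds it. Do these samples have those properties?

Solubility is my main question. Mercaptopurine is poorly soluble in water, but warm methanol goes in first, which makes 500 µg/mL plausible. Folic acid has less margin, since it dissolves poorly in unbuffered water and is usually extracted with base. If the extract saturated, undissolved drug would replace what had degraded and hide a small loss. However, 25 µg/mL is a low target, and you have methanol, warmth and half an hour of sonication. I think recovery will probably be adequate, and extracting one fresh sample in twice the volume would confirm it.

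Next I wonder about the excipients. Lactose can react with amines, and blending exposes each drug to the other tablet's fillers. But folic acid's amino group is a weak nucleophile, and contact between dry particles is limited. Any reaction with its own tablet's excipients also occurs in the separate jars. Likewise, 30 minutes of warm extraction is shared by every sample, including the room-temperature controls, so it shouldn't create a difference peculiar to the blend.

I therefore expect the heated blend's chromatogram to be approximately the sum of the two separately heated ones, at matched nominal drug concentrations. Each drug peak should fall by the same small percentage relative to its room-temperature control. The same impurity peaks should appear at the same retention times and with similar areas, adding together where they coelute, and there should be no new ones. Compare absolute areas or areas relative to the parent drug, because mercaptopurine will dominate the blend's total area and make folic acid's impurities look smaller as percentages.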